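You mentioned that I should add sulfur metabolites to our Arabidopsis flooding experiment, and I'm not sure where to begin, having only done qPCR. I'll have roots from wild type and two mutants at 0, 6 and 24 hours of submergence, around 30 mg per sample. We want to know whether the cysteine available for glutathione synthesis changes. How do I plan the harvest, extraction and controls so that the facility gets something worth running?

Ask the facility for targeted LC–MS of cysteine, γ-glutamylcysteine, and reduced and oxidised glutathione, plus O-acetylserine if possible. Your 30 mg should suffice, but agree the protocol and pilot spare roots first.

- Grow five independent pools per genotype and time. Include unsubmerged controls at 6 and 24 hours under matching light, giving 75 samples.
- Harvest in random order, blot briefly and freeze in liquid nitrogen within about 30 seconds, since reoxygenation changes thiols quickly. Use preweighed tubes, weigh without thawing and store at −80 °C.
- Grind frozen, as for RNA. Ideally, let the facility extract, typically in 300 µL of cold, buffered 80% methanol with 10 to 20 mM N-ethylmaleimide to trap thiols, plus labelled internal standards.
- Include extraction blanks, a pooled quality control and a sample spiked before extraction to check recovery.

If LC–MS is unavailable, extraction in 0.1 M HCl followed by reduction and monobromobimane HPLC gives reliable total thiols.

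Concentration alone won't establish availability, because cysteine can stay level while turnover changes. Falling cysteine and γ-glutamylcysteine would suggest limited supply, which labelled sulfate feeding could then test. Freeze parallel roots for ADH1 qPCR to confirm hypoxia.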